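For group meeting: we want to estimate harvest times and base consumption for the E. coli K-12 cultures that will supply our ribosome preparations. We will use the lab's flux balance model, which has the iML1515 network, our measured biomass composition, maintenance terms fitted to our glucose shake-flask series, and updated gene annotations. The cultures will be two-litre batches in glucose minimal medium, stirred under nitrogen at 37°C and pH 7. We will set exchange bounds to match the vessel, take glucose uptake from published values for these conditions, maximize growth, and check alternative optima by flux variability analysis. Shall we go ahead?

Under nitrogen these cultures will ferment, and the network has the mixed-acid pathways to describe that once oxygen uptake is closed. Published anaerobic glucose uptake should be a fair starting point. The updated annotations matter little unless they change the available reactions, and modest differences in biomass composition should not move the answer far.

Our maintenance terms are more troubling. They came from shake flasks, presumably aerobic, so besides representing real upkeep they absorb any error in the model's assumed respiratory ATP yield. Fermentation gives only about three ATP per glucose, and carrying that fitted cost across could substantially distort growth, probably downward, though results on this differ between labs. Flux variability analysis would not expose this, because every alternative optimum shares the same assumption. It will help with base demand, which depends on the balance of acetate, ethanol and formate. At pH 7 we expect much of the formate to remain, giving roughly two to three moles of base per mole of glucose, though an optimum that converts it to hydrogen and CO₂ would predict less.

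Then there is the nitrogen itself, which removes CO₂ along with oxygen. The cells need bicarbonate to make oxaloacetate and carbamoyl phosphate, and a dilute fermenting inoculum generates little of it. The model sees only net fluxes, so it could predict prompt growth while the vessel sits in a long lag. How serious that is depends on gas flow, and a headspace blanket would be gentler than sparging. Since we want ribosomes from exponentially growing cells, either timing error matters.

We should go ahead, but add about 10 mM bicarbonate at inoculation, after purging, and treat the first two-litre batch as the calibration. We will follow its optical density, glucose and base addition, harvest by density, and adjust uptake and the effective ATP cost to those measurements before scheduling the rest.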